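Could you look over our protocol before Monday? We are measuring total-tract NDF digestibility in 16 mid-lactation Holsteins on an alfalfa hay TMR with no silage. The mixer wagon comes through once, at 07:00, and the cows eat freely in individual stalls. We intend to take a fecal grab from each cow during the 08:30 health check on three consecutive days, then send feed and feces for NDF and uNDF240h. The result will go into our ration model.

Your health check comes just 90 minutes after the day's only feed delivery. On a dry TMR fed each morning, fecal uNDF240h tends to be at its lowest during the first four hours, then climbs to around its peak at 12 hours. Fecal NDF changes proportionally less, so an early sample makes the fiber look less digestible than it is over the whole day. All 48 of your grabs would share that bias, however closely they agreed.

Allow for an error of roughly one to three percentage points. That range is only an approximation and should not be added back as a correction. Change the schedule as follows.

1. Move the collection to 15:00, which is 8 hours after delivery, and keep your three days. This is the change that matters most.
2. If you can staff two collections, use 19:00 and the following 07:00 instead, as the wagon arrives. Averaging these roughly balances the high and low parts of the cycle, and their difference approximates the daily range.
3. Take a TMR sample each day. Dry and grind everything, then pool equal dry weights of feces by cow, keeping the two times separate if you want the range.
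4. Obtain NDF and uNDF240h as percentages of dry matter.
5. For each cow, compute NDF digestibility (%) = 100 × [1 − (TMR uNDF240h / fecal uNDF240h) × (fecal NDF / TMR NDF)].
6. In several cows, also build a composite from grabs spaced 2–3 hours apart across the full 24 hours. If the shortcut is consistently above or below each cow's composite, shift its timing.

That last step is worthwhile because support for these hours is slim, and agreement with total fecal collection is untested. If you later introduce silage or a second feeding, map the daily curve before reusing this schedule.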